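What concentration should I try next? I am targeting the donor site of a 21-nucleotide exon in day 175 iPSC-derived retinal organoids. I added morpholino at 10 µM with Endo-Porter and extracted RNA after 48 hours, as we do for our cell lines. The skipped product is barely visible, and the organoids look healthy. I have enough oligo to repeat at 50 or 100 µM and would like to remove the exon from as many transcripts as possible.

Keep 10 µM and harvest much later. Cell lines teach you to expect a peak within days, but in organoids this old, skipping may still be climbing after a month. One dose can reach roughly a third of transcripts by then, and weekly doses more than half. Going to 50 or 100 µM may brighten your early band, but expect toxicity from about 25 µM upward.

Split your organoids between one dose and four weekly doses, each with a control oligo on the same schedule in organoids of the same age. Write down every feed, because changing medium removes available oligo. Monitor damage by LDH release.

Collect at weeks one, two and four. Percent skipping is 100 × skipped / (skipped + full-length), which you should back up with qPCR for exon-containing and total transcript. If week four is highest, you haven't found the peak. Should you need more skipping, extend the culture or add doses first.

The evidence covers just one microexon and stops at four weeks, so let your own curve decide.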